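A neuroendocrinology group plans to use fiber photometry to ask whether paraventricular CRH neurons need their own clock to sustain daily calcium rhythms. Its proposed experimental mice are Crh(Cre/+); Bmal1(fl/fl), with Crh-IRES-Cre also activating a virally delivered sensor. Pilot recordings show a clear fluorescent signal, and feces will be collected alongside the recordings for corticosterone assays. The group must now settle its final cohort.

Breed Crh(Cre/Cre); Bmal1(fl/fl) mice for the knockout group, and include Crh(Cre/Cre); Bmal1(+/+) controls.

**1. Why are the proposed mice inadequate despite their good signal?**
Fluorescence shows that Cre activated the sensor, but it does not show that both Bmal1 alleles were excised. One Cre copy can leave BMAL1 in these neurons and corticosterone cycling normally, so the group might be recording a working clock.

**2. How should the group obtain the animals and handle knock-in side effects?**
It should intercross its present mice and genotype both wild-type and knock-in Crh alleles, expecting a quarter to be homozygous. Homozygous Cre-only mice from the parental line reveal any effects of the doubled insertion. If they are abnormal, another deletion strategy is needed.

**3. What must be done before interpreting the traces?**
Because evidence is sparse and laboratories report mixed outcomes, the group should compare CRH and BMAL1 co-staining in floxed mice with one and two copies. It should also record in constant darkness, since a light cycle can drive these neurons rhythmically without BMAL1.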